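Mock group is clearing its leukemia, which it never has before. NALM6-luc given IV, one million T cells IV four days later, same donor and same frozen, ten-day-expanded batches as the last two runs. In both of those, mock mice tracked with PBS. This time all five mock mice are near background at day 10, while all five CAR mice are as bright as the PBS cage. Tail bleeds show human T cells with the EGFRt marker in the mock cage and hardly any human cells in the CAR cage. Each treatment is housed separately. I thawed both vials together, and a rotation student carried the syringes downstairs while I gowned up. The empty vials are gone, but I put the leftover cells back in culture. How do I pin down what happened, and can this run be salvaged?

The treatments were almost certainly swapped, since EGFRt marks your CAR product. The run is probably salvageable.

1. Stain both leftover cultures for EGFRt and CAR. If the mock culture is positive, the swap occurred at thawing or earlier, so test sibling frozen vials for mislabeling.
2. If the cultures match their labels, check ear tags against cage records. A mismatch implicates cage cards, while a match points to syringe loading or handoff.
3. Confirm each mouse's treatment by flow or vector qPCR, using marrow or spleen at endpoint. Sparse mock cells are expected without antigen-driven expansion.

If everything shows a clean reversal, keep imaging, analyze by verified treatment, and disclose the deviation. Otherwise, repeat the run. Next time, label syringes before filling and have two people match them to ear tags.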